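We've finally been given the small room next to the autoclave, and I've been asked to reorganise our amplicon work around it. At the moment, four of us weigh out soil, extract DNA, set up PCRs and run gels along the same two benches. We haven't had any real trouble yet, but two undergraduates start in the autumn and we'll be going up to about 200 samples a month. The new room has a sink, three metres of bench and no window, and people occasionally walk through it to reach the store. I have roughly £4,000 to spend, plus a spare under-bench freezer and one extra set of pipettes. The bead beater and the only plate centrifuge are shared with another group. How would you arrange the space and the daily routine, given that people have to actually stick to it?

I'd make the new room your post-PCR room. Amplicons are your worst contamination risk, and foot traffic matters much less for gels than for PCR setup. Move gels, clean-up, pooling and the spare freezer there, plus the cyclers if it stays cool with the autoclave running.

Use one old bench for soil and extraction, with weighing in a tray at the far end, and the other for PCR setup. Leave the shared equipment where it is, and keep amplified plates out of that centrifuge.

Allow roughly £2,000 for a PCR cabinet, £800 for new setup pipettes, £500 for a post-PCR mini plate spinner and £700 for coats, racks and filter tips. The spare pipettes go in the new room.

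Keep the rules few:

- Set up PCRs first, handle soil next and run gels last.
- Colour-code each area's coats and equipment, and return nothing from the new room.
- Open PCR products only there, including when adding them to indexing reactions.
- Wipe benches with fresh 10% bleach, then water, after use.
- Include a blank in every extraction batch and a negative on every plate, and sequence both.

Two weekly batches of about 24 will roughly cover your workload. Give each undergraduate their own reagent aliquots and supervise their first two batches. Stock every area with pens, gloves and bins, since fetching things is what breaks the routine.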